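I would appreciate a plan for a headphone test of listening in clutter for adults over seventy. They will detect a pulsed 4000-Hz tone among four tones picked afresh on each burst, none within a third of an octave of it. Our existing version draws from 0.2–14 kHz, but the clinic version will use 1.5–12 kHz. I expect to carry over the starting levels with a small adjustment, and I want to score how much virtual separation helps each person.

Budget for a large adjustment. Density arithmetic, 10 log10(old width / new width) in octaves excluding the gap, gives about 4 dB. Yet in young, normal-hearing adults in free field, this narrowing raises thresholds by about 20 dB on average. Its cause is unknown, and differences in listeners, practice and density could contribute. Older ears and headphones call for a check.

With a few volunteers and co-located sources, interleave quiet, broadband, narrow and density-matched broadband runs, taking account of the last masker's higher total level. Leave 20 dB of extra room, possibly more, within comfortable limits. Give up that allowance only if the gap disappears without density matching. If matching closes it, control the tones near the signal.

In the main sessions, interleave both ranges in each person and express thresholds relative to quiet. Young listeners get little average release with a high signal and narrow masker despite strong masking, so a small benefit need not indicate impairment. Check each person for floor effects, and score the clinic version as its own co-located threshold minus its own separated threshold.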